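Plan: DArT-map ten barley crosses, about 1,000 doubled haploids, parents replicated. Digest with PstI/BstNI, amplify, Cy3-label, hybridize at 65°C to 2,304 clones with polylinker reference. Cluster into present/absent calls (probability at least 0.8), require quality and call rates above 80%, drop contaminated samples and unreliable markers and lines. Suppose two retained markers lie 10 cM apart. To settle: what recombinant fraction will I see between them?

Each doubled haploid represents one meiotic product, so I can convert distance directly: 10 cM gives 9.1% recombinants by Haldane's function and 9.9% by Kosambi's.

If I ended up with a badly wrong figure despite agreeing parental replicates, where would I look? I'd suspect progeny spots with intermediate intensities forced into the wrong class, since a miscall at either marker mimics a crossover. With an error rate e per call, I'd see roughly 0.10 + 1.6e. Reaching 15% would take about 3% errors at both markers.

Is that likely? The 0.8 probability is only a floor, and most calls from well-separated clusters will be far more certain. These lines have no heterozygotes to blur the clusters, ambiguous spots become missing data, and poor markers and contaminated samples are removed. My rough estimate is a residual error below 1%, adding about one percentage point at most in a typical pair.

I therefore expect a recombinant fraction of about 0.10, counting lines scored for both markers in crosses where both segregate, with phase taken from the parents. In one cross of about 100 lines, that means around ten recombinants, with a sampling standard deviation of about three.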